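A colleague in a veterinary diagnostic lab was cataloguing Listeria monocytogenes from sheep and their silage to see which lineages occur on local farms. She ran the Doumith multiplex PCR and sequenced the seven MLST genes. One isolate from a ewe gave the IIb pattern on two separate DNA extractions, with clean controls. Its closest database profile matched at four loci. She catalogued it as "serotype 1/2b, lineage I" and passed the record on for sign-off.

Reading IIb as lineage I is customary and usually right, but it assumes that lineage III has been ruled out. Some lineage III strains also carry ORF2819, the gene behind the IIb result. A second extraction cannot reveal this, because the gene really is there. The concern is familiar from fruit packinghouses, where lineage III can be common, and an unfamiliar genotype from a ewe deserves the same check.

Six alleles shared with a member of an established clonal complex would normally have settled the lineage. With only four matches, this isolate is a singleton and needs a tree.

She should join its seven sequences end to end, align them with references from lineages I through IV, and run neighbor joining. Clear clustering decides the lineage, whatever the gel showed. Poor support or disagreement among genes calls for genome sequencing and a core-genome MLST tree.

The answer may still be lineage I. For now, the record should drop the serotype and read "PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)."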